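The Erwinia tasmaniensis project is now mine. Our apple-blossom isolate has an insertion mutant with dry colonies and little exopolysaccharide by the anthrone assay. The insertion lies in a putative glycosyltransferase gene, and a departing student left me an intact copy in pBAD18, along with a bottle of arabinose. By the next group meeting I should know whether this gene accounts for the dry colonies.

Before reaching for that bottle, I should ask what the plasmid does unaided. Its trickle of basal expression might restore the polymer, while standard induction might overshoot and leave anthrone readings as low as the mutant's. Few examples support this, so I will compare zero and 0.2% arabinose myself, in glucose-free medium. Rescue that repeats at zero answers the question.

I also need to transform the original isolate, with empty-vector partners for both backgrounds. If switching the gene on costs that healthy strain polymer or growth, an induced mutant that stays dry tells me nothing about the gene's identity.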